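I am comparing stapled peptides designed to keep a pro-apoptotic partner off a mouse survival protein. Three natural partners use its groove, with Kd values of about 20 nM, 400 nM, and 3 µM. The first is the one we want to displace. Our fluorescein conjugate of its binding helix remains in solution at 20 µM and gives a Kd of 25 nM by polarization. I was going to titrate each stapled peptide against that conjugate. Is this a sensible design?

Yes, go ahead with that conjugate. Labeling a different partner pays off when your own peptide binds too weakly to give a signal or precipitates once it carries a dye. Here the labeled helix is soluble and binds at 25 nM, more tightly than either alternative. Mix 5 nM tracer with about 28 nM protein to bind half of it. Titrate each stapled peptide, and include the unlabeled natural helix as the positive control. Fit the full competitive equilibrium to compare affinities, since IC50 values overstate inhibition constants.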